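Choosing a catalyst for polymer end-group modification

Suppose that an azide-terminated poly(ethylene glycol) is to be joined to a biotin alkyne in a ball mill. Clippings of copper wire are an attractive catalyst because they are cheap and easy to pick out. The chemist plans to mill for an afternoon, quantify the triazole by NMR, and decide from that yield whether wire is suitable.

The yield of a milled click reaction over copper metal can depend heavily on additives and time. A bulky tetraphenylethene azide and propiolamide give roughly a tenth of the possible product in three hours over plain mesh. Sodium ascorbate, which may release Cu(I) from the oxide on the metal, about triples this. Eight hours with ascorbate more than doubles it once more. A single short run can therefore condemn a serviceable catalyst.

How far a polymer milled with wire shares this behaviour has to be checked directly. Verify the azide's stability to heat and impact, and remove leftover sodium azide, which forms explosives with copper or dichloromethane. Mill matched mixtures containing 0.025 mmol of alkyne, with and without 5.0 mg of sodium ascorbate (1.0 equivalent). Determine NMR yields against an internal standard after three and eight hours.

Replace the wire if both mixtures remain low in product at eight hours. Otherwise, biotinylate the polymer over wire, adopting each change that gives a clear improvement.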